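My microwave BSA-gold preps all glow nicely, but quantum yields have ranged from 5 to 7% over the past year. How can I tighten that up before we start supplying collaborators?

My first move would be to control the reaction temperature, after checking how much of that spread comes from the measurement. Yields of 5 to 7% are normal for BSA-gold, and relative quantum yields are often uncertain by 10% or more of their value, so your preps may already be closer than they look.

To find out, measure one batch on three days from fresh dilutions, then make three batches and measure them together. If the single batch scatters just as much, fix the assay. Use the same excitation wavelength, slits, buffer and temperature, keep absorbance below 0.1, and run a fresh reference dye each time. Correct for detector response and integrate the whole band, including the red tail.

If the batches differ, uneven heating is the likeliest cause. A laboratory microwave with temperature feedback and stirring is best. In a domestic oven, fix the vessel, volume, position, starting temperature and pulse schedule, and log the temperature after each pulse. Low settings often just cycle full power on and off, making short pulses erratic. If that doesn't tighten things, 12 hours at 37 °C is easier to reproduce and scale.

If same-day batches agree, look for slow drift in the reagents. Check whether your BSA grade changed, since lower purity reduces the yield and so, more modestly, does removing the bound fatty acids. Reserve one lot that is at least 98% pure and not defatted. Use fresh NaOH and confirm a consistent pH near 12, and make the gold stock from a whole freshly opened bottle, since the solid takes up water. Keep dialysis and the age at measurement constant too, as undialyzed preps brighten for a few days and then fade over weeks, even at 4 °C.

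For collaborators, the easiest gain is to pool several normal-sized runs into one lot, since scaling up changes the heating. Sterile-filter, aliquot and store it dark at 4 °C. Once you know it keeps long enough, send each group enough for a whole study, with spectra, concentration, pH and quantum yield with its uncertainty, and keep a few aliquots to check monthly. A specification of 6 ± 1% is reasonable to start with.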